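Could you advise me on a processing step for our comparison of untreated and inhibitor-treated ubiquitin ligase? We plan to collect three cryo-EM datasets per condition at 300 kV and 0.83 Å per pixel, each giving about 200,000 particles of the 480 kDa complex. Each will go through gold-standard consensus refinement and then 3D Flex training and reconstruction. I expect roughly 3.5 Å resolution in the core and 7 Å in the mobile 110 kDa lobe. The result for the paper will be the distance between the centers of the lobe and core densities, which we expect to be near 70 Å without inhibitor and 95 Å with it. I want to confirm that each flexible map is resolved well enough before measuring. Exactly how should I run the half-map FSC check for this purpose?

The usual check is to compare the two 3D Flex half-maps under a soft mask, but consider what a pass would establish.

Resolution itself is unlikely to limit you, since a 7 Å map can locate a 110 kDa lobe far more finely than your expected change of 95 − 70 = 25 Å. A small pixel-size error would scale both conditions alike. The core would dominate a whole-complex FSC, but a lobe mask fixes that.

What error could survive that check and still matter? The halves share a deformation model, so some of their fine-scale agreement could be fitted noise. That would matter if you were interpreting side chains. To counterfeit your result, however, it would have to relocate much of the lobe's density by tens of ångströms, which fine-scale noise cannot do.

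I would run the standard calculation on each dataset's two unfiltered 3D Flex half-maps, keeping the consensus half-set assignments. Use a soft mask around the whole complex and another generously surrounding the lobe, built by the same rule in both conditions but following the lobe's position. Read the mask-corrected curves at 0.143, and inspect the density to see that the lobe is continuous and unclipped. It need not reach exactly 7 Å, since a clear envelope at around 10 Å still has a well-defined center.

Then low-pass filter the flexible maps alike and measure your distances, treating the three datasets per condition as replicates. I am confident this check suits a shift of the size you expect, while the measurements will decide whether the inhibitor produces it.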